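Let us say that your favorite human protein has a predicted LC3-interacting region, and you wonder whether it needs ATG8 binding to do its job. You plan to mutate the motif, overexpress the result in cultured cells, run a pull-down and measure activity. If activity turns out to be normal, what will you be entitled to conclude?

Humans have six ATG8 paralogs, and one mutation need not affect them equally. Give LMX1B two core alanines, overexpress it in human cells, and LC3B binding drops, while function and binding to four paralogs stay about the same. So normal activity plus a weak LC3B band cannot show that binding is dispensable.

Make the alanine mutant, but also delete minus one through plus eight, counting from the aromatic residue as zero. Test both against all six. Interpret your activity assay only for a mutant that binds much less wherever wild type binds.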